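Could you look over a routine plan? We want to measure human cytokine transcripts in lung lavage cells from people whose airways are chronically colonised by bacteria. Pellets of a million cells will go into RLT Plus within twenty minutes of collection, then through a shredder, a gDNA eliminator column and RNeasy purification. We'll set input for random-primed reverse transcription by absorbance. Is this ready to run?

Most people would worry about RNA decaying before lysis, but twenty minutes leaves little time for that. I'd look instead at your reliance on a cleanup that captures only what has been set free, in a mixture of fragile and tough cells.

Whatever sits behind a barrier can escape a step that works well on exposed material. Cell biologists meet something similar when lipid passes between cells in transferred medium, yet not across a fine-pored membrane, possibly because its carriers are held back.

Your barrier would be the bacterial wall. Sputum RNA retains bacterial DNA despite the eliminator column, probably because bacteria survive the buffer, and a shredder only thins the lysate. I suspect the same of your lavage. Absorbance would then overstate the RNA, and you would load less than intended.

So pilot breaking the bacteria before the column. Split a few samples, and vortex one portion for 5 minutes in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, load the supernatant onto the eliminator, and purify without DNase, since repeated digestion degrades RNA. Test both portions by universal bacterial PCR without reverse transcription, alongside a no-template control. If only the portion without beads gives a band, adopt the beads throughout.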